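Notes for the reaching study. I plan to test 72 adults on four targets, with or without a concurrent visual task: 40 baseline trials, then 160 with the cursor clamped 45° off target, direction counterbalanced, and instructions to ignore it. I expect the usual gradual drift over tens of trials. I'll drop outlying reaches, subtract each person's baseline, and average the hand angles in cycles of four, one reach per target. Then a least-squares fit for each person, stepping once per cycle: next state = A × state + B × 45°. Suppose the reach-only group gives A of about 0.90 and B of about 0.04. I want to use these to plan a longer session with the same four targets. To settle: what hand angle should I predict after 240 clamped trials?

Your model steps once per cycle, so A and B are per-cycle quantities and 240 trials means 60 steps. One possible concern is that learning happens on every trial while you fit four-trial averages. With a constant clamp, however, four successive linear updates combine exactly into one update of the same form, and averaging an exponential over equal blocks preserves its rate and plateau. The averaging can shift the apparent starting point by a fraction of a cycle, which matters little when the rise takes about ten cycles and even less at the plateau.

Your parameters also absorb generalisation between targets and forgetting between visits to each one. That would matter if you changed the number of targets, their spacing or the pacing, but with the same arrangement those effects carry over into the longer session.

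The remaining risk is a slower learning process or fatigue that the first 160 trials barely reveal. The fitted curve is already at about 98.5% of its plateau by then, and you are adding only 20 cycles. Unless the observed angles are still clearly drifting at the end, I would expect a departure of only a degree or two, as a rough estimate.

Predict about 18° from baseline, opposite to the clamp, for the reach-only condition. The plateau is 0.04 × 45°/(1 − 0.90) = 18°, and after 60 cycles the model gives 18° × (1 − 0.90^60), or 17.97°. That is essentially unchanged from the 17.7° predicted at 160 trials.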